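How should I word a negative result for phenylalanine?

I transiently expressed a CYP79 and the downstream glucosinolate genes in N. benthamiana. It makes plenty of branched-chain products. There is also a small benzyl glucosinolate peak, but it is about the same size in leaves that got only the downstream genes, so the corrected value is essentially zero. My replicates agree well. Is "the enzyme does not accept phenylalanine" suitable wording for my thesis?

Write "unresolved" for now. An active CYP79 can wipe out the host's benzyl background, so your two similar peaks may have different sources: the host in the control, and your enzyme in the test leaves. Tight replicates cannot tell these apart.

Repeat with the same downstream genes and strain doses, including a comparably active CYP79 that does not use phenylalanine, such as CYP79D2. Show the uncorrected amounts for all three treatments, with detection limits. If benzyl disappears with CYP79D2 but persists with yours, that suggests weak real activity. Follow up by giving microsomes only phenylalanine and measuring the oxime.

Meanwhile, your enzyme's contribution lies between max(0, M − B) and M, where M is its mean and B is the downstream-only mean, ignoring sampling error and assuming no increase in host output. For you, that spans nothing to the whole peak.

Suppression is sparsely documented and may vary between enzymes, so CYP79D2 is no substitute blank. Also try both the aliphatic and aromatic core pathways before excluding a substrate, because the profile depends on them.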